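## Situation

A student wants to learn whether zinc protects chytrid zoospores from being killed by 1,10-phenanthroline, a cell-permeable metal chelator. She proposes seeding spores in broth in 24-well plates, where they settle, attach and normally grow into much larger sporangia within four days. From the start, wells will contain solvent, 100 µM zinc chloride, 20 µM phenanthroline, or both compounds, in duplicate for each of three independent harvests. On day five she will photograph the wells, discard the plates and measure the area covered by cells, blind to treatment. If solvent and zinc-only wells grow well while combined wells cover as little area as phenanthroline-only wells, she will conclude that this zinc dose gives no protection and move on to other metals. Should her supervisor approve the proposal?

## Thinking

The question concerns killing, but the measurement is area covered on day five. To contribute much area, a spore must survive, settle and then enlarge many times over. A dead spore and a living spore that cannot enlarge both contribute almost nothing.

Several explanations for low area in the combined wells can be set aside. Poor harvests and toxicity from zinc alone would show in the controls. Too little zinc to engage the chelator is unlikely at a fivefold molar excess, although broth will bind some. Blinding and three independent harvests are adequate for a large effect.

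The gap between survival and growth remains. Phenanthroline is known to bind iron, copper and other metals as well as zinc, so it could kill by one route and arrest development by another. Zinc might prevent death while the remaining chelator, or the zinc complex itself, still blocks growth. Healthy zinc-only wells do not exclude this, because they contain neither. Since the compounds stay in the wells throughout, rescued spores would never get a chance to reveal themselves. Their area could match that of dead spores, and the student would abandon a metal that had protected them.

This is a plausible risk, not a prediction, as excess zinc may simply restore full growth. However, it affects precisely the outcome on which she plans to act, and discarding the plates destroys the easiest way to resolve it. Because the cells attach, the treatment can be removed with little effort.

After the day-five photographs, she should gently rinse all wells, add fresh broth without either compound, and photograph the same fields four or five days later. Growth in combined wells but not phenanthroline-only wells would indicate protection. Recovery in both would mean the chelator had arrested at least some cells without killing them. If cells remain attached but neither group recovers, moving to other metals would be reasonable.

Area alone clearly cannot support the proposed negative conclusion. The supervisor should approve the proposal once washout and regrowth replace discarding the plates.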